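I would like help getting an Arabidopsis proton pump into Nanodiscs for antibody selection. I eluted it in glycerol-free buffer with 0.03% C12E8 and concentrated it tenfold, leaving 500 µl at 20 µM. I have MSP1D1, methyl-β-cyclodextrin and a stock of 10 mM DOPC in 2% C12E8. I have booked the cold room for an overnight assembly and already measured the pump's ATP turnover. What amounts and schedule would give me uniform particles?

Replace the overnight assembly with a short one at 30 °C, and chill afterwards. DOPC stays fluid in the cold, but with cyclodextrin it forms fewer, less uniform discs there. The likely reason is that detergent is captured faster than cold lipid can exchange. Extra hours are not a reliable substitute for warmth.

1. Count all the detergent. Concentrators retain C12E8 micelles, so your sample holds roughly 0.3%. Multiplying the percentage by 18.6 gives 5.58 mM, or about 2.8 µmol in 500 µl. Each microlitre of lipid stock adds another 37.2 nmol.
2. Start with eight MSP1D1 per pump, which is 80 nmol for the whole batch, in glycerol-free buffer. Move toward sixteen if total detergent reaches 0.5–1%.
3. Set up 100 µl trials, titrating added DOPC from zero. The purified pump may carry enough lipid to form discs alone.
4. Prewarm each mixture for 5 minutes at 30 °C, so that it is already warm when detergent capture starts.
5. Add one mole of cyclodextrin per mole of detergent in a single portion and mix immediately. Excess can strip lipid, so try more scaffold if yield is poor, accepting more empty discs.
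6. Hold at 30 °C for 10 minutes for trials, or 15 minutes at millilitre scale. Heating to 40 °C gains little and risks denaturation.
7. Centrifuge at 100,000 × g for 20 minutes at 4 °C, then run size exclusion cold without detergent.
8. Compare peak height and width at 280 nm, and confirm that pump and scaffold coelute ahead of empty discs.
9. Resolubilise some discs with detergent and substrate, then compare turnover per enzyme with your starting value. Low activity in intact discs need not mean heat damage.

The size of the cold penalty for loaded discs is unknown, so test an aliquot before committing the batch. If the pump proves heat sensitive, choose the lowest temperature that gives a sharp peak with retained activity.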